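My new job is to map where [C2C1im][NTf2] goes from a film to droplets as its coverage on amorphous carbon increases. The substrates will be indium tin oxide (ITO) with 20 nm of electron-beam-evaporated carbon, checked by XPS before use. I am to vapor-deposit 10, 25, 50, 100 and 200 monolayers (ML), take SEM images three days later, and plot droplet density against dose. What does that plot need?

Every point needs to represent the same surface, and XPS before dosing cannot promise that. At 200 ML, this liquid leaves uncovered ITO on such coatings, going by SEM appearance rather than any quantitative measure. I could mistake a change of substrate for a wetting transition.

I will therefore start with 100 ML as my ceiling. Alongside that sample, I will prepare dosed bare ITO and a coated piece handled identically without liquid. On day three, I will search the gaps between droplets at high magnification for ITO texture and small droplets, and look at the coating's edges. Suspect gaps get AFM step heights, because looks alone cannot identify ITO. Edges and damaged patches stay out of my counts.

Openings in both coated pieces would mean fixing the coating or its handling. Openings only in the dosed piece would mean lowering the ceiling and imaging again. If neither has any, I will map up to 100 ML and leave 200 ML off the carbon curve.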